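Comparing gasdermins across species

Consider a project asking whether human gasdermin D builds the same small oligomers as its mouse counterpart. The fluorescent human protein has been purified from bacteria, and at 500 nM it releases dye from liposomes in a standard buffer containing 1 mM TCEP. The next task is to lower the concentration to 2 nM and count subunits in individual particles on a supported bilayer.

Leakage at high protein concentration does not validate a buffer for single-molecule work. With 2 nM mouse protein, common reductants at 1 mM suppress stable membrane binding. Uninserted protein washes away, so the remaining particles can give a plausible but unrepresentative size distribution. Reports from different laboratories are mixed, and the human protein requires its own check.

Exchange both gasdermin and caspase into neutral HEPES-buffered saline lacking reductant. Prepare cleaved protein with and without 1 mM TCEP, along with an uncleaved control. Incubate each at 2 nM for an hour with phosphatidylcholine liposomes containing 1 mol% PI(4,5)P2, then form bilayers. Compare dilution-corrected spots per area first, and leave TCEP out if it lowers them. Afterward, fit intensities with Gaussians at integer multiples of monomer brightness, allowing for nonfluorescent tags.

Examine the cysteines before trying to protect them, because bacterially expressed gasdermin D can be S-acylated. Apply N-ethylmaleimide, then hydroxylamine, and capture the liberated thiols for immunoblotting. A signal that depends on hydroxylamine supports acylation.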